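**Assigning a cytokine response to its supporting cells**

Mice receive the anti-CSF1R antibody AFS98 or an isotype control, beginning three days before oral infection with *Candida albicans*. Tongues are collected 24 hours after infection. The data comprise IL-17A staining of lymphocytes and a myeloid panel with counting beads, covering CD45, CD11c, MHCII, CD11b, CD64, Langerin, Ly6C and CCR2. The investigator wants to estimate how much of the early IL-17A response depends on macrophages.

First establish which cells disappeared. Although CSF1R blockade clears macrophages in many organs, four days of it in the infected tongue mainly removes Langerin⁺ dendritic cells (DCs). Langerin⁻ CD11c⁺MHCII⁺ macrophage-like cells stay near control numbers, so the IL-17A difference cannot be read as the macrophage contribution.

Divide live CD45⁺CD11c⁺MHCII⁺ events by Langerin and CD11b. Do not assign lineage by CD64: tongue Langerin⁺ DCs express it strongly, and their loss would be scored as macrophage depletion. Count Ly6C⁺CCR2⁺ monocytes separately, since their arrival could conceal a loss of residents. For each subset, calculate:

Cells per tongue = (cell events ÷ bead events) × beads added ÷ fraction of tongue stained.

Compare these counts with infected isotype controls. If only Langerin⁺ cells have fallen, their loss is the leading explanation for reduced IL-17A, because they supply IL-1β, IL-6 and IL-23. Altered function in surviving cells remains possible. Evidence for this depletion pattern is limited, does not exclude partial macrophage loss, and does not cover macrophages outside the gate, so base the attribution on the counts obtained.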